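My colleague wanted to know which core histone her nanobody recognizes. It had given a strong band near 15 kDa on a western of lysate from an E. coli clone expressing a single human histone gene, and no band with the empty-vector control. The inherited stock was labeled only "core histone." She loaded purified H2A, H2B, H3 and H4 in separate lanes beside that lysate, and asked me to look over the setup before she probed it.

Separate lanes can mislead when the original band comes from a sample containing histone partners, which run close together and may reassociate on the membrane into an epitope that neither has alone. Her band came from bacteria making just one core histone, and E. coli has none of its own. No histone partner was present, so the nanobody evidently binds without one. One protein per lane is the right design, and mixed lanes are unnecessary. I told her to check the transfer with Ponceau and probe as planned.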